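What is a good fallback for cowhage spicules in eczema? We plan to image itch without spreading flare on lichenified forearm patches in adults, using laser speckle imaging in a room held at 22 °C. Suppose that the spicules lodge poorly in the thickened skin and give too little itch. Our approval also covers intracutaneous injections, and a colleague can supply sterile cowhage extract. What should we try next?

Best answer: The tempting fix is to keep the agent and get it in more forcefully. But bypassing a barrier changes which cells are exposed, as well as how much gets through. If shallow placement was what kept the response narrow, you lose that along with the barrier.

Your spicules would give shallow placement, while a needle probably delivers extract to deeper mechano-insensitive C-fibres, which produce axon-reflex flare. You could then mistake a consequence of injecting for an abnormality of eczema.

In healthy forearm skin, cowhage stays nearly flare-free only on spicules, at about 1 cm². Injected extract gives something like 14 cm². I suspect the same problem in your patches, though I can't predict its size.

Try β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL next, each as 50 µL in synthetic interstitial fluid at pH 7.4. Both itch without widespread flare in healthy people. They need revalidating in eczema, especially as BAM8-22 can release mast-cell histamine. Pilot them beside vehicle and histamine in comparable patches, imaging at baseline, 1.5 and 3.5 minutes. Histamine should show that this skin can flare visibly on your instrument. Accept a candidate only if it then gives clear itch with an area close to vehicle's.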